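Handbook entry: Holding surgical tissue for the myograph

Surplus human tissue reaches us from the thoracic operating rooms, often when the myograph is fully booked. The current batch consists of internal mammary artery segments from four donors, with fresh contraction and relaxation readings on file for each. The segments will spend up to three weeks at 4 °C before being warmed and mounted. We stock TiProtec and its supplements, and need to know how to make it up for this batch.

Use complete TiProtec, including deferoxamine and LK 614. These iron chelators become a concern when human lung slices spend three to four weeks in the cold and are rewarmed in the same solution, which can leave them with much lower metabolic activity. This batch consists of arteries, where protection by chelators is established, so the usual preparation applies.

1. Add both chelators freshly, following the supplier's directions. They limit the iron-driven injury that cold causes in vessels.
2. Submerge the segments in the cold solution and hold them at 4 °C. Label each tube with the donor and date so that it can be matched to its fresh readings.
3. Take the earliest available myograph booking, because protection slows deterioration without stopping it.
4. Warm, mount and equilibrate every segment by the normal procedure, so that handling does not create differences between donors.
5. Compare contraction and relaxation with that donor's fresh values. This confirms that the vessel still performs the functions the experiment needs.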